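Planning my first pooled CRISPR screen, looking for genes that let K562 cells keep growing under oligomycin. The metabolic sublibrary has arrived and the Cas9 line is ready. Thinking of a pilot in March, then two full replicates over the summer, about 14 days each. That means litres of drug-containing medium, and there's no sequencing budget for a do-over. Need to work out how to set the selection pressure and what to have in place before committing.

I'll aim for a dose that roughly halves the growth rate, leaving treated cells five to seven doublings behind controls by day 14. In March, I'll test 0.1 to 100 nM oligomycin, then run three doses for the full 14 days in the actual screening vessels, since K562 can adapt and potency can shift with cell density. If inhibition plateaus too gently, I'll pilot lower glucose or pyruvate. Galactose is better suited to a survival screen.

Before the pilot, I'll buy enough of one oligomycin lot and one serum lot for everything, freeze single-use DMSO aliquots, and add drug fresh at each split. The medium formulation stays fixed, especially pyruvate and uridine.

Before committing, I need confirmed Cas9 activity, a titred virus batch, a puromycin kill curve, sequencing evidence of even library representation, and a guide PCR that works on genomic DNA.

Each replicate gets a separate transduction at about 30% infection, a week for selection and editing, then a baseline pellet and vehicle and drug arms. I'll keep 1,000 cells per guide throughout, splitting every two days to stay below a million per mL. For 20,000 guides, that means 20 million cells per arm and about 130 µg DNA across the PCRs. Spare pellets at every split are my insurance, and I'll check that the growth gap matches the pilot before sequencing.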